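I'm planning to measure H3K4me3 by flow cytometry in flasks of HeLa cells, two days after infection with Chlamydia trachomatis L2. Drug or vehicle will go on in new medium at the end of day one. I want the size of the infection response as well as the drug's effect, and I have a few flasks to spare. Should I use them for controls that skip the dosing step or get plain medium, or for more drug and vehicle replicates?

I need the controls. Changing the medium at 24 hours itself partly suppresses hypermethylation at 48, whichever instrument reads it. More replicates would sharpen my fair drug comparison while leaving that loss invisible.

Untouched infected and uninfected flasks will give me the full response, and infected flasks given plain medium will show what refeeding removes. I'll judge the drug against matching vehicle flasks. If enough signal survives, I'll keep changing the medium. Otherwise, I'll check whether vehicle added to the existing medium preserves the untouched level and, if so, try dosing that way.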